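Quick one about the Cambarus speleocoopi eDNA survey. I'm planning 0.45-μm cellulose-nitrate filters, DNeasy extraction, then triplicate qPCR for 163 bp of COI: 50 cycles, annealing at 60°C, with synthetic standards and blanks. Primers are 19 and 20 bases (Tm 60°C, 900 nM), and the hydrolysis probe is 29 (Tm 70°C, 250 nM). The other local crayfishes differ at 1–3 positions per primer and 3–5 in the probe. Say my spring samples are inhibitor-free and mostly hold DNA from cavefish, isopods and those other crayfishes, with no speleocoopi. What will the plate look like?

A hydrolysis assay gives signal only when both primers extend and the probe binds between them firmly enough to be cleaved. Cavefish and isopod COI should be far too divergent for that, so the other crayfishes are the only plausible source of cross-reaction.

Could they get through? One to three mismatches per primer may allow some amplification, especially if they lie away from the 3′ ends. But that product would still carry three to five probe mismatches, which should cost roughly 10–20°C and bring the probe's Tm down to or below your annealing temperature. A probe held that weakly tends to fall off before being cleaved. With at least five mismatches across the three oligos, poor priming and poor detection compound, and running 50 cycles doesn't improve the probe's fit.

So expect the spring samples to be negative, with flat traces and no Cq in all three replicates. The blanks should be flat too, while the synthetic standards give clean curves about 3.3 cycles apart per tenfold dilution.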